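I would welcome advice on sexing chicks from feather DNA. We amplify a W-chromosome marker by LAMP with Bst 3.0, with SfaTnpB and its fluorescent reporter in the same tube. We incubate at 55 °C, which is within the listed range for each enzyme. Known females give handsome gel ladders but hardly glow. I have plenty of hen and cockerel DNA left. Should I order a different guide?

Keep the guide for now and cool the reaction. SfaTnpB can function alone at 55 °C yet give nothing in a shared tube. Each activated molecule cuts many reporters, so those ladders represent more DNA than you need.

Test every two degrees from 42 to 54 °C, judging only by glow over no-template controls. If primers or polymerase hinder cleavage of heat-inactivated amplicon, lower their concentrations. Then keep the temperature that dependably detects your most dilute hen sample while cockerels stay dark. Evidence across primer sets is limited, but 46–48 °C is likely.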